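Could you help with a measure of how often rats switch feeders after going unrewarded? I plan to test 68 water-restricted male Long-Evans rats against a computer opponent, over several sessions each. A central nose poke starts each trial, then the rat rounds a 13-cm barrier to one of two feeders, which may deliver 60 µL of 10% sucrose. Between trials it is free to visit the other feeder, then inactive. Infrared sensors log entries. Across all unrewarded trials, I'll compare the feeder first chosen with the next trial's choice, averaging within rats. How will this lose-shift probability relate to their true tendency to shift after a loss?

At face value, the fraction of unrewarded trials followed by a choice of the opposite feeder is the lose-shift tendency, and 68 rats over several sessions should estimate it precisely.

That assumes the feeder chosen on the trial is the last place the rat failed to find sucrose. In your task it may not be. A rat can choose left, get nothing, check the inactive right feeder, and get nothing again. If it then shifts away from that latest failure, it chooses left on the next trial. You would score left followed by left as a stay, although the rat has shifted twice.

Thirsty rats with free access are likely to make these checks, and the barrier only adds a short detour. As a rough illustration, suppose rats shift away from the last empty feeder 70% of the time and check the other feeder after a quarter of losses. Those trials would show only 30% apparent shifting, bringing the overall figure to 60%. Averaging more sessions won't remove this bias, and differences in checking between rats or sessions could masquerade as differences in lose-shift.

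Your sensors provide the remedy. Calculate lose-shift from trials with no intervening visit to the other feeder, and report the remaining trials and the checking rate separately. With all trials pooled, expect to underestimate the true tendency, by an amount that grows with how often the rats check.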